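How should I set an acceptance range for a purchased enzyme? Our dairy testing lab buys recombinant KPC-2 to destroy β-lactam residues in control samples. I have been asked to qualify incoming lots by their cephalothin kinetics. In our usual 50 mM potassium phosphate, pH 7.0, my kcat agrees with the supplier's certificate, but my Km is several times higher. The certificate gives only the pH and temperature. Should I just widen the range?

Leave the range alone for now, because your buffer could explain that pattern. Phosphate competes for the KPC-2 active site with a Ki of roughly 7 mM. At 50 mM, it raises Km severalfold and spares kcat.

Qualify lots in 10 mM HEPES plus 150 mM NaCl at pH 7.0. You can check the explanation by measuring Km at 10, 50 and 100 mM phosphate, topped up with NaCl to equal ionic strength. Km should increase with phosphate. Ask for the supplier's full recipe too, since agreement is only expected in matching buffer and salt.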